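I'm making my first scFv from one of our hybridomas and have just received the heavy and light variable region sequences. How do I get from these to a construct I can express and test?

I'd order a synthetic gene and secrete it from HEK293 cells.

1. Check both sequences in IgBLAST for complete, productive domains, since hybridomas often carry an aberrant kappa transcript.
2. Join VH and VL with a 15 to 20 residue glycine-serine linker. Order both orientations, as either may work better.
3. Add a Kozak sequence, signal peptide and C-terminal His tag in a CMV vector.
4. Transfect about 30 mL of suspension cells and harvest after five days.
5. Purify by nickel, then size exclusion, because dimers inflate apparent affinity.
6. Test by ELISA or flow with anti-His detection, including an antigen-negative control and competition with the parent antibody.

Periplasmic E. coli expression is cheaper, while an Fc fusion often rescues poor yields.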